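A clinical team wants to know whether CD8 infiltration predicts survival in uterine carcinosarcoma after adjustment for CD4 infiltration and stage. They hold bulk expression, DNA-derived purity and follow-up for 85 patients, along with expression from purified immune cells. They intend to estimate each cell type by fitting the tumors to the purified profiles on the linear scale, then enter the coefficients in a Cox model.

A hasty hazard ratio could credit CD8 cells with the effect of a few overexpressed genes. To see why, start with the fact that transcripts from mixed cells add:

Y_g = Σ_c f_c X_gc + e_g.

Here Y is tumor expression of gene g, X is the reference for cell type c, f is abundance, and e is unexplained expression. We minimize Σ_g e_g² with f_c ≥ 0.

Similar references determine the CD4 plus CD8 total well, but its division poorly. Hold that total and the other types fixed, and let d_g = X_g,CD8 − X_g,CD4. An excess E in gene k shifts the CD8 coefficient by E·d_k / Σ_g d_g² and the CD4 coefficient oppositely, until one reaches zero. Large, varying excesses therefore create anticorrelation. Because E arises in the tumor, inspecting references cannot reveal it. The procedure follows:

1. Keep immune signature genes that decline with purity (r ≤ -0.2, P ≤ 0.05).
2. Batch-correct tumors and references jointly. Take medians of at least ten samples per type, retaining only one of any types correlated at 0.9 or above.
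3. Discard the union of each reference's top 1% of signature genes, and fit.
4. Correlate CD4 with CD8 across patients. Suspect an artifact at Pearson r ≤ -0.3.
5. If flagged, take the decisive step: identify each tumor's highest remaining signature gene, remove their union from all tumors and references, and refit. Repeat until r exceeds -0.3.
6. Put the refitted values into the Cox model. Use combined T cells if anticorrelation persists or discriminating markers are used up.

Record both correlations and the removed genes, which should be few. The heuristic stopping rule selects the last correlation, and better accuracy against measured counts is unproven, so compare with subset staining and preserve any inverse relationship it confirms. Coefficients compare patients within this cancer, and their quotient is not a CD4:CD8 cell ratio.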